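Weak interferon staining can get a sooty mangabey's blood cells labelled unresponsive. In fact they respond quickly and stop early, and if secretion is blocked late, the protein has already left the cells that made it.

A brown bacterial culture can similarly lack homogentisate, the precursor of its pigment. The compound peaks around first colour and then nearly disappears, probably through oxidation. Both assays can miss a real event by starting after it.

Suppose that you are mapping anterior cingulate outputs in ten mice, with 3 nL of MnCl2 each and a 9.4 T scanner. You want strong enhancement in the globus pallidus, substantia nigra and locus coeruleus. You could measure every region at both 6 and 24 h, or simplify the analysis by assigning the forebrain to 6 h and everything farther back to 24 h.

The second scheme assumes that waiting helps, but once supply ends, waiting favours loss. The injection is the brief burst, and manganese in the locus coeruleus is the vanishing product, so you would understate that target.

Distance does not set the order. The locus coeruleus enhances by 6 h and falls by 24 h, probably as the source runs down, whereas the nearer pallidus and nigra keep climbing, possibly through relays.

1. Scan before injection and at 30 min, 6 h and 24 h.
2. Align and normalise the images, and place bilateral regions about 0.3 mm wide.
3. Check for ventricular spillover beside the locus coeruleus.
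4. Report every region at both later times, relative to 30 min.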